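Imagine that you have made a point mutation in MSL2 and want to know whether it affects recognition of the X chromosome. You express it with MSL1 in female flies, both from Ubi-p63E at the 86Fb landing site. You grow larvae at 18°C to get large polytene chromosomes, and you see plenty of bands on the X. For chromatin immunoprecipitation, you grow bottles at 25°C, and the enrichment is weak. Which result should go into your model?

Do both assays on larvae raised at one temperature before you choose, with an unmutated control at matching copy number. Identical genotypes do not guarantee identical doses. GAL4/UAS has taught you that cold means less protein, yet Ubi-driven MSL1 and MSL2 can be more plentiful at 18°C. Those handsome bands might depend on the excess. We have only narrow evidence here and no reliable fold change, so blot glands from both conditions beside twofold dilutions. Normalize to a loading control, divide cold by warm, and see whether independent rearings keep giving a value above one.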